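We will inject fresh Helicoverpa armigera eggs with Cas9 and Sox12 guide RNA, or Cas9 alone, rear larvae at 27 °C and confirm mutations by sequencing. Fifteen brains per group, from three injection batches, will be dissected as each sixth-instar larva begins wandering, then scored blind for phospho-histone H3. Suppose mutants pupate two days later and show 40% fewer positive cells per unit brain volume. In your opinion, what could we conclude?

Phospho-histone H3 marks cells in mitosis at fixation, so your count depends on how many cells are cycling and what fraction of the cycle they spend dividing. Because this changes during development, slower larvae could look deficient simply by being younger. However, you dissect each animal as it begins wandering, which matches stage despite the two-day delay. A residual mismatch would have to be consistent and large enough to shift mitotic density by 40%. If mutants were merely slower to reach the same state, I would expect similar counts at that landmark.

The denominator could also mislead. With unchanged mitotic numbers, mutant brains would need to be about two-thirds larger to produce your result. That seems unlikely, and your raw counts and volumes will show it directly.

Injected animals will probably be mosaic, but the remaining normal cells would generally weaken the difference, so this is a poor explanation for a false reduction. Cas9 alone covers injection injury, while a second guide would provide the usual confirmation of gene specificity.

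I would conclude that disrupting Sox12 delays pupation and lowers brain mitotic density by about 40% at the onset of wandering, supporting a role in normal brain cell proliferation beyond a simple lag in development. The result does not yet distinguish fewer progenitors from slower cycling, or an action within the brain from a hormonal or nutritional effect. EdU labelling with a progenitor marker would be a useful next step.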